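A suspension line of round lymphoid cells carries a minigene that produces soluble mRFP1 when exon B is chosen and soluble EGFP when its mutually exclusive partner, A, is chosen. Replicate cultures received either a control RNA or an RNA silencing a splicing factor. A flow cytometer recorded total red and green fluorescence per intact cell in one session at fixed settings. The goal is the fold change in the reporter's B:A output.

After background and spillover correction, red equals a × B and green equals b × A, where a and b are detection efficiencies and B and A count the sampled fluorophores. Thus red/green = k × B/A, with k = a/b.

In neurons, sampled B/A can differ between somata and terminals, which calls for matched compartments and a color swap. Here each measurement covers an entire cell, so no compartment term enters. With k shared, (red/green in silenced cultures)/(red/green in controls) equals the desired fold change. Calculate it directly, using cultures as replicates.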